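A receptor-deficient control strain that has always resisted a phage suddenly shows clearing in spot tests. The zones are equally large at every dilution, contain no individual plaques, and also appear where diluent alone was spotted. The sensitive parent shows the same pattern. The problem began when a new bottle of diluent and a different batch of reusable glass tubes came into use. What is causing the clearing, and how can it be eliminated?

The clearing is almost certainly chemical inhibition of the lawn, most likely from detergent or disinfectant left in the glass tubes. Phage would dilute out to single plaques and spare the resistant strain, so there's no reason to think your control has changed.

There are two sources worth considering:

1. Residue in the tubes is dissolving into the diluent, giving every dilution the same dose. Autoclaving won't reliably remove it. Rewash the batch, rinse thoroughly in hot tap water and then at least three times in deionised water, including the caps, or switch to sterile disposable tubes.

2. The new diluent is wrong or contaminated, for example with a preservative, residue from its own bottle, an incorrect pH or an undiluted concentrate. Discard it and make a fresh batch in a known clean container, since filtering won't remove a dissolved inhibitor.

One overnight plate should separate them. Spot 5 to 10 µl of each of these on a lawn of the resistant strain, and repeat on the parent if convenient:

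1. Take new diluent straight from its bottle.
2. Take trusted or freshly made diluent from a sterile plastic tube.
3. Take that same trusted diluent after vortexing it in a suspect glass tube and leaving it for 30 minutes. Use your normal volume and test several tubes, because residue varies.

Clearing from the first implicates the diluent, and clearing from the third alone implicates the tubes. If both clear, the bottle may have gone through the same wash. If even the second clears, look at the spotting itself, and use fresh tips, let the overlay set and dry fully, and avoid touching the agar.

Meanwhile, fresh SM buffer in disposable tubes should get you running again. Repeat any titres made since the change, and retitre stocks that were stored in the suspect tubes or diluent, as the inhibitor may also have damaged the phage. Keep a diluent-only spot on every plate to catch any recurrence.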